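A probiotic E. coli strain that dies in blood serum is easily mistaken for a safe one. Yet a strain killed after growth in rich broth may multiply in serum after growth in glucose minimal medium, for reasons unknown. A safety test thus measures the preparation of living material as well as its identity.

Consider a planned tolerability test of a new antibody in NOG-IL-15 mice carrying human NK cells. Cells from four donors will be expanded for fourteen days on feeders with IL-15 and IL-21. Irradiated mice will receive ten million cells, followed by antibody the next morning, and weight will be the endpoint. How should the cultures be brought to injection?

The days before the test are unspecified, although their influence can continue into it. Expansion medium corresponds to the broth, but here the likely error is to overstate harm. NK cells kept in cytokines until harvest can cause donor-dependent weight loss within 48 hours, probably through continued activation, and this could obscure or be mistaken for antibody toxicity.

Wash all cultures on day 12 and reseed without any cytokines. A rest of two to four days can prevent the loss without reducing engraftment. Irradiate at 0.9 Gy on day 10. Because laboratories obtain mixed results, first confirm for each donor that daily weights after rested cells match those after irradiation alone.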